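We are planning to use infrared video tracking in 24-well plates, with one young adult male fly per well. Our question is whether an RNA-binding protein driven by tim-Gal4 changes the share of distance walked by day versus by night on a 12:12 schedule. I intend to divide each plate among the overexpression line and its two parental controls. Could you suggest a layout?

Reserve wells for four more genotypes: lacZ and luciferase, each with tim-Gal4 and without. This driver shifts day/night activity in young adult males even when expressing unrelated proteins. Filming the flies cannot separate that from your protein's effect, and neither can parental controls, which lack a driven protein.

Spread all seven genotypes across every plate. Calculate (D − N)/(D + N) per fly, using mean distance per hour by day and by night. Compare your protein's displacement from its parental controls with each reporter's, and claim specificity only where it clearly differs from both.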